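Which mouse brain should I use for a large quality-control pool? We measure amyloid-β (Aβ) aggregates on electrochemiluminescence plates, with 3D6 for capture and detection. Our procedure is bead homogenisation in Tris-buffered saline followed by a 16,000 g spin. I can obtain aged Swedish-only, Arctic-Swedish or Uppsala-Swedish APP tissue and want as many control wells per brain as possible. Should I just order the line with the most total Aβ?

No, I would try Uppsala-Swedish first, although it has less total Aβ. What counts is how much stays in the liquid after your spin. The other two lines form dense plaque cores, which mostly pellet. Uppsala-Swedish forms diffuse deposits, and homogenisation probably scatters these into fragments that 16,000 g leaves behind. Your plates will detect such material just as an ELISA would. At 100,000 g much of it sediments, and the dense-plaque lines can become the better sources.

Here is how to decide.

1. Fix your preparation, for example bead homogenisation at 1:5 in Tris-buffered saline, then one hour at 16,000 g and 4 °C. Disregard published rankings unless their buffer, spin and antibody pair resemble yours.
2. Prepare a pilot extract from each line and record its volume. Split it, spin one part at 100,000 g, and run dilution series of both parts.
3. Calculate the sedimentable share as 1 − C100/C16, where C100 and C16 are the concentrations after the harder and gentler spins.
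4. For each 16,000 g extract, multiply its volume by the dilution factor that gives your target signal. Order the line with the largest product. You have to measure this, as there is no dependable fold difference to borrow.
5. If the share is high, handle the pool as a suspension. Keep homogenisation identical, do not clarify it again, and mix throughout dispensing. Compare the first and last aliquots, confirm that signal survives freezing, and test long-term storage separately.

Repeat the pilot if you change antibodies. For instance, mAb158 stains diffuse deposits poorly yet can recognise aggregates in extracts, so test the actual fraction. A bright well also does not establish that small oligomers are plentiful.

The evidence for this reversal is narrow and the mechanism unproven. Other ages, other models, human tissue or gentler homogenisation may behave differently.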